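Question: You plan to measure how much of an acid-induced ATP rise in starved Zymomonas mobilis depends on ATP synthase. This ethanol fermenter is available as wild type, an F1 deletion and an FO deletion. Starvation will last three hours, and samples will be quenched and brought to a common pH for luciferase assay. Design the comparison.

Model answer: Acid interference with luciferase is no concern, since all samples are read at one pH.

The difficulty lies in equating a damaged system with one that lacks a single function. Interdependent functions fail together, making the targeted one seem more necessary than it is. Shuffling a simulated neural network's weights, for example, overstates the value of learned wiring, probably by destabilising activity too. Here, a deletion that also impairs fermentation could exaggerate the synthase's output.

For unknown reasons, the starved F1 deletion can suffer just this impairment, so its flat acid trace is inconclusive. The FO deletion can remain competent and still respond somewhat to acid.

I would therefore give all three starved strains parallel acid, mock and 5 mM glucose pulses. After baseline and mock correction, I would estimate the synthase's share provisionally by subtracting only a mutant with a normal glucose response.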